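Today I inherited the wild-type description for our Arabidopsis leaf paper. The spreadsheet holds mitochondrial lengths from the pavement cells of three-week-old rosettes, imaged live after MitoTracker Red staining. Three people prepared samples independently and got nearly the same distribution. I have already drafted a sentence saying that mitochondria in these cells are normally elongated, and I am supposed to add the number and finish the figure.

I was wrong to write that sentence on the strength of repeatability. All three people used a dye that can make Arabidopsis mitochondria look bigger and longer than genetically encoded markers do. Their agreement leaves that possibility untouched.

What I need most is a baseline from unstained plants with a stable matrix reporter, using the same cell layer and light history. Reporters can affect shape too, so I will confirm the finding with an outer membrane marker.

I cannot simply subtract an error, since the evidence is slim and the cause unsettled. To measure ours, I will stain some reporter plants and take others through identical handling with solvent alone. Using the reporter channel and fixed segmentation settings, I will average the plant medians and compute 100 × (stained / mock − 1), with an interval across plants. Matching dye and reporter outlines would not be enough, because a mitochondrion that really lengthened would look long in both.

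For now, my draft will say that these are stained mitochondria whose lengths may exceed native values.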